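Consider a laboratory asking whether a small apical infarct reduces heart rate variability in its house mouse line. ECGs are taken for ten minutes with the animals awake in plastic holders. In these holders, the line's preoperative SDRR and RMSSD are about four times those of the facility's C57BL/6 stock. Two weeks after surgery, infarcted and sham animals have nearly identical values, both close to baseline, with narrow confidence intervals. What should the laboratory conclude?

You would distrust this null in restrained C57BL/6 mice, which start too low to fall much further. You would then switch to their F1 cross with 129, accepting roughly fifty percent infarct mortality for a three- to fourfold higher baseline that large infarcts can cut by 60–80%. Experience varies among laboratories, so always verify the baseline in your own apparatus.

Here, however, that measurement exists, and these animals had plenty of variability to lose. Read the result at face value: this small infarct caused no appreciable reduction at two weeks.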